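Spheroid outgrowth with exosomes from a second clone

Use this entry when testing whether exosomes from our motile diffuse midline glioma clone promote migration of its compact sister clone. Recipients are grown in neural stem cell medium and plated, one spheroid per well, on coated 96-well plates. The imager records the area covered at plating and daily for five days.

1. Include suppression from the outset, because recipients' own exosomes and growth factors may hide a response to addition.
2. Titrate GW4869, trying 10–20 µM. Confirm reduced vesicle release per cell and five-day viability, since dying cells also stop moving.
3. Cross inhibitor or matched DMSO with liposomes or donor exosomes (10 µg/mL protein, every 48 hours). Maintain the inhibitor so secretion stays low.
4. Normalise areas to plating, then compare exosomes with liposomes under inhibition. A gain shows support for migration when the recipients' supply is reduced, without establishing an effect on untreated cells.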